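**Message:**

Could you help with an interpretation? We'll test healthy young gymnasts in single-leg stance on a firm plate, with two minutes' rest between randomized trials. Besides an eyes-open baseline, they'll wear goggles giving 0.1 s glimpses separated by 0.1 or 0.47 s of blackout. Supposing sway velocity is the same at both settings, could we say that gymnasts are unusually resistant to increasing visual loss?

**Reply:**

Fatigue is unlikely to distort this, given your rests and randomization. However, you'd be interpreting a null result across a step that changes two quantities. Flatness can then come from opposing effects, or from a response already at its limit, without any special resistance.

Your longer blackout lifts occlusion from 50% to 82.5% while dropping flicker from 5 to 1.75 Hz. Why the net effect is so small remains uncertain, but you'd risk crediting gymnastics with something ordinary.

So no, you couldn't. The settings don't form a rising dose, and healthy young adults generally plateau by about 50% occlusion in this task. In chronic ankle instability, the faster one may even provoke more sway. Recruit matched non-gymnasts and compare the groups' percent increases from baseline at each setting separately, expecting roughly 45% in the controls. A reliably smaller increase in gymnasts, borne out by the raw velocities, would support resistance to that particular setting.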